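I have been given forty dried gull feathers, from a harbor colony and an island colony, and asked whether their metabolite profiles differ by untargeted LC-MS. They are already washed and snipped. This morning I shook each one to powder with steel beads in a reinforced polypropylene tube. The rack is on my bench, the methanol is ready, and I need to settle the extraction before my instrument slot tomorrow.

Ordinarily I would pipette methanol straight into these tubes, but the beads have scratched the walls, and solvent would draw contaminants from even this reinforced plastic. Those can suppress feather signals, which no blank filtering will bring back. So I will tip each powder, still dry and without beads, into a clean, tared tube, weigh it, and only then add methanol. I will not scrape or rinse out the remainder. Leaving some behind is acceptable, because I will divide every intensity by the mass I actually moved.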